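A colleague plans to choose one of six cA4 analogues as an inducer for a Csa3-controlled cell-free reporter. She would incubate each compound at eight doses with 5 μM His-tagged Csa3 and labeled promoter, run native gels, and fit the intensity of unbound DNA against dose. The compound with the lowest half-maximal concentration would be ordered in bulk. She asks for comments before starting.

The ranking needs a different basis, because these curves could select the compound that best keeps the protein dissolved. Csa3 at this concentration precipitates with DNA regardless of sequence. With cA4 itself, visible precipitation stops and free probe increases, yet the weak shifted band remains and promoter affinity changes little. Preventing precipitation may reflect a real weakening of nonspecific contacts, but the reporter depends on release from the promoter.

I recommend four changes.

First, pair the promoter with an unrelated fragment of matching length for every compound, with and without ligand, keeping probe input equal.

Second, account for all the DNA. Photograph the entire gel and divide the free, complex, well and smear signals by the total in the lane without protein. Subtract their sum from one to obtain the missing fraction. Normalizing each lane to itself would conceal DNA that never entered. Flag any compound that shrinks the well or missing share while leaving the complex intact, or that acts similarly on both fragments.

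Third, look for precipitate after 30 minutes at 20 °C in detergent-free mixtures of 50 μM protein and 10 μM DNA, with and without 500 μM of each flagged compound. Clearing is supporting evidence only, as the gel reactions are more dilute.

Fourth, and most important, rank by affinity in cleared samples. Centrifuge at 6000 rpm for 5 minutes, checking protein and DNA levels on either side of the spin so that the fits use true concentrations. If losses are large, try lowering the protein or changing salt or detergent, then check again. Titrate both fragments by microscale thermophoresis with no ligand, an excess of each candidate and an analogue that does not bind. Calculate Kd with compound divided by Kd without.

Order the compound that raises promoter Kd most, provided the rise exceeds replicate error and the nonbinder's effect. If none qualifies, hold the order.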